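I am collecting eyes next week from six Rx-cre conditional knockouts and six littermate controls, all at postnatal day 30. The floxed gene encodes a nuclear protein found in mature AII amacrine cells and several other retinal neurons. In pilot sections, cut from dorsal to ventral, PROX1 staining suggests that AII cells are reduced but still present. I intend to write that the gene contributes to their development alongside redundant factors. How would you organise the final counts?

Hold off on redundancy, because your remaining AII cells may still have the gene. Rx-cre deletion can be complete nasally and mosaic elsewhere, and your pilot plane bypasses nasal retina.

1. Put an orientation mark on each eye before enucleation, and label it left or right.
2. Map the target protein in oriented wholemounts before selecting fields. Evidence for the nasal pattern is limited to one colony, so let your staining decide.
3. Section one eye nasotemporally at the optic nerve head. Your main comparison is fully deleted nasal retina against equally eccentric nasal control retina. Present temporal counts separately.
4. Count bright PROX1 nuclei bordering the inner plexiform layer, and verify with a second AII marker.
5. Flatmount the fellow eye. Sample a central and a peripheral field, each about 0.045 mm², in every quadrant. Mean density times retinal area gives the total, but show the quadrants too.
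6. Co-stain surviving AII cells for your protein. Those retaining it escaped recombination. Only those lacking it show that AII cells can persist without it.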